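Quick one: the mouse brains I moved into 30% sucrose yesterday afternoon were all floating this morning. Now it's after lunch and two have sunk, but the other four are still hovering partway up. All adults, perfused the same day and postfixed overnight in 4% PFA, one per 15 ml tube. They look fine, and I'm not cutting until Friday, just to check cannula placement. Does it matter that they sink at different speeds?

No, that's normal. Adult brains usually take one to three days to sink in 30% sucrose, and small differences in size and fixation change the timing. Hovering partway means they're nearly there.

Keep all six at 4°C until Friday, including the two that have sunk, and freeze them once they're on the bottom. If any are still hovering the day before you cut, tap the tube to release bubbles and give them fresh sucrose overnight.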